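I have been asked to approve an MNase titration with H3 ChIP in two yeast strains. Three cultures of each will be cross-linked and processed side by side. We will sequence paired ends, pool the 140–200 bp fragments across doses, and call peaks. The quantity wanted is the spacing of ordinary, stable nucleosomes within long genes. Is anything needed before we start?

Batch effects are what most colleagues would ask about, but processing the strains together takes care of them. I pause longer over the fixed length filter, since any rule shaped around typical cases can silently remove the atypical ones.

That only does harm if the things I want to measure are among those removed. It would in a survey of promoter occupancy, where fragile nucleosomes are cut below 140 bp by the lightest digest and leave a false gap. Those have to be found in a separately normalized short-fragment track and followed as they fade.

But this job concerns the spacing of stable nucleosomes in genes. They yield full-length fragments, and the window is designed for exactly them. I will approve the plan unchanged: pool the 140–200 bp fragments across doses for each culture, call the peak centres, and compare the distances between neighbours in the two strains.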